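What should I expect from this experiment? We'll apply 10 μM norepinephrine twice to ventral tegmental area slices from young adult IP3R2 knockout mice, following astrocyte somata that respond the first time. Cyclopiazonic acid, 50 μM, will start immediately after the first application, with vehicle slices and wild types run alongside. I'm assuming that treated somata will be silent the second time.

Desensitization is the usual concern with repeated doses, but your vehicle slices account for it.

You are predicting silence from disabling one component, which can fail when another route bypasses it. Deleting IP3R2 is an example: most somata in this region can retain a plateau about a third of wild-type height, probably through other IP3 receptors. Labs differ even over wild-type responses, so your first applications will show what holds locally.

Any alternative release channel needs a filled store, however. Cyclopiazonic acid blocks the pump that fills it, leaving nothing to release once it drains. Expect the somatic response to disappear, and go ahead, comparing second-to-first response ratios between treated and vehicle slices.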